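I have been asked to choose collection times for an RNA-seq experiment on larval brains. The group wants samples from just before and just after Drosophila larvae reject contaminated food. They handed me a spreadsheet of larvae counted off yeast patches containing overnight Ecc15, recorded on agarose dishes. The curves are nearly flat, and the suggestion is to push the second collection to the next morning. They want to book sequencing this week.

I cannot time rejection from dishes that may never have presented the cue. Stationary-phase Ecc15 apparently needs nutrients from the underlying plate to become active and repellent, even when surrounded by yeast. Waiting longer on agarose could leave us sequencing larvae with nothing to reject.

I will split one mixture between LB agar and agarose, give the patches 30 minutes in place, then add larvae and follow them for at least 2.5 hours. I expect departures to begin within minutes on LB. If they do, I will choose times from that curve and collect from identically prepared plates.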